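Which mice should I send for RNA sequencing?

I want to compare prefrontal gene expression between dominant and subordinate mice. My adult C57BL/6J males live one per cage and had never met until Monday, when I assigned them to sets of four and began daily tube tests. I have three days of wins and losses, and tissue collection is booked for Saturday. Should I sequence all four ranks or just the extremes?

Best answer: Postpone collection, because either choice could mean sequencing mislabeled animals. Strangers meeting only in tubes tend to keep swapping places throughout the first week, probably for lack of territorial interaction.

First, give every pair two resident-intruder encounters of 30 to 60 minutes, one in each home cage. The mouse contributing more of the pair's defensive time should rank lower, while attacks are a poor guide. Then run two tube round robins daily for at least seven days. Results differ between labs, so confirm four consecutive identical rankings before choosing any brains.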